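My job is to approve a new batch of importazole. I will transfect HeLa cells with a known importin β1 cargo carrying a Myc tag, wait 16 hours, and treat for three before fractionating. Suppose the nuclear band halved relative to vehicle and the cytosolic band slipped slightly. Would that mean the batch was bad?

I would be judging a treatment through something the treated cells have to make. If its overall amount shifts, every reading shifts with it. In yeast, mating pheromone raises reporter protein generally, by an unknown mechanism, so even unregulated promoters seem activated.

My reporter is the cargo, and importazole can push transiently expressed protein down within three hours. That could erase the expected cytosolic build-up and make me discard good drug.

The supposed pattern fits a working batch, provided nuclear loss outstrips the general decline. I will estimate that decline with a non-nuclear Myc protein under the same promoter, and require a larger nuclear loss in three independent runs. Others report varying results, and the control might not mirror my cargo, so I will also compare both in whole lysates, with and without drug.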